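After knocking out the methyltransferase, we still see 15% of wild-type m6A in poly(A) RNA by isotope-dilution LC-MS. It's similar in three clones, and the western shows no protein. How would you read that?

I'd first suspect m6A from carried-over rRNA and snRNA, which are methylated by other enzymes and would give a similar floor in every clone. Assuming this is METTL3, though, residual enzyme is a close second, because many cell lines need it and surviving clones often express a shortened, active form.

- To test for carryover, measure N6,N6-dimethyladenosine in your existing digests as an 18S marker, or run qPCR for 18S, 28S and U6. Then repeat with two rounds of oligo(dT), rRNA depletion and small RNA removal. If m6A falls with the markers, that's your source.
- To test for an incomplete knockout, sequence RT-PCR products for exon skipping and blot with an antibody against the catalytic region. The quickest functional check is 48 hours of STM2457 at about 5 to 10 µM, with wild type alongside. A further drop means active METTL3 remains, and I'd move to a catalytic domain deletion or a degron.
- Run an enzyme-only digest too, since digestion reagents can contribute nucleosides that isotope dilution won't correct for.

If the signal survives all three, another writer such as METTL16 becomes plausible, although it has few established mRNA targets. Site mapping with GLORI would help, as remaining DRACH sites point back to METTL3. For now, report an 85% reduction in poly(A) RNA m6A without calling the remainder METTL3-independent.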